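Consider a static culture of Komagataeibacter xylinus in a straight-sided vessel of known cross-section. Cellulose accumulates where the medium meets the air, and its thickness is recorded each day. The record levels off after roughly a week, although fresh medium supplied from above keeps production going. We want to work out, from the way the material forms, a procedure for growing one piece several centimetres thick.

Start with where cellulose is made. The bacteria need both oxygen and nutrients, so production concentrates near the upper surface. Feeding from above supplies that zone directly.

For growth to be continuous, the existing pellicle must stay at that surface. A floating one, however, gains weight until a feed pushes it under, and the bacteria begin a separate sheet above it. This can recur every few days even with feeds only 1 mm deep. Total thickness then increases without producing a single piece. The procedure follows from preventing that sinking.

1. The pellicle needs a support that it can grow into, so use woven stainless steel mesh. On openings near 0.2 mm it merely rests, unattached. In 2 mm openings it embeds so strongly that harvesting wastes more. An aperture near 1 mm both holds and releases it.

2. The support must be where the first cellulose appears. Fix it level and rigid, then fill with inoculated medium until the meniscus sits at the mesh.

3. Attachment must precede feeding. Wait for the first pellicle, then add about 1 mm daily on top without moving the mesh. Since 1 mm is 0.1 cm, an internal area of A square centimetres requires V = 0.1 × A millilitres.

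4. Growth runs slightly below 1 mm daily, so a height of H millimetres needs somewhat more than H days and more than H millimetres of headspace. Keep measuring daily.

5. Liquid gaps signal separation. Inspect the attachment first, and reduce the feed if pooling persists.

6. Thickness cannot prove cohesion, so peel, wash and section the product vertically. Bonded laminations are normal, but sliding sheets mean failure.

This reasoning does not fix the exact aperture or feed depth. Both are approximate values for one strain in Hestrin-Schramm medium near 28 °C. Elsewhere, try values on either side and score attachment, delamination and residue on the mesh.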